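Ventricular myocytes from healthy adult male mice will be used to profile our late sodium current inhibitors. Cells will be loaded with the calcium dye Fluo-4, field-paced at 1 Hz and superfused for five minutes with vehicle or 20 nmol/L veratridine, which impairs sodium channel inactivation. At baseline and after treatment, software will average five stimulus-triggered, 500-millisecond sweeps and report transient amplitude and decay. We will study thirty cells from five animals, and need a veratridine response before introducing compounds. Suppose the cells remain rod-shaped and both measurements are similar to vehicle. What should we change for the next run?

Veratridine is usually used at micromolar concentrations, so my first thought is that 20 nmol/L is too little. Before blaming the dose, though, I need to know whether this recording would reveal a response. Persistent sodium entry weakens calcium extrusion through the sodium-calcium exchanger and loads the sarcoplasmic reticulum. Mouse myocytes already have high intracellular sodium and well-filled stores, so additional calcium may escape as spontaneous waves or extra beats. That release unloads the store and could leave the paced transient almost unchanged.

At 1 Hz, each cycle lasts 1,000 milliseconds, and the software keeps only the first 500. Spontaneous release is most likely in the discarded half, once the store has refilled and its release channels have recovered. An event falling inside one sweep shrinks to a fifth of its height on averaging, and five beats could easily miss intermittent events altogether. Triggered averaging suits responses that repeat identically, whereas this one may be irregular. Cells can also produce waves while remaining rod-shaped.

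Could the exposure be too short? Veratridine favours open channels, and five minutes of pacing supplies 300 activations, so duration is a weaker suspect. Fluo-4 saturation could conceal a taller peak, but it should not hide a substantially prolonged decay or release between beats. Neither gives me a good reason to alter the protocol. The dose remains uncertain, but raising it until the average changes could push cells into severe overload, making inhibitors harder to assess.

I would change the acquisition to continuous, unaveraged recording, for about a minute at baseline and after treatment, and make spontaneous calcium events the main endpoint. Compare their frequency with vehicle, treating cells as nested within the five animals. Start at 20 nmol/L and step towards low micromolar concentrations in the same run only if those traces stay quiet. I am sure the present sweeps could miss a real response, though much less sure that this low dose produces one.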